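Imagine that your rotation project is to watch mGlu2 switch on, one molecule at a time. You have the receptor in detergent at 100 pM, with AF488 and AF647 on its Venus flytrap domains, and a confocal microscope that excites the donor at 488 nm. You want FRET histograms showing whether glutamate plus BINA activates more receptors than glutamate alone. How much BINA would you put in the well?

Many of you will say 10 µM, since that is the standard saturating dose and BINA carries no label. But adding BINA to this sample raises the fluorescent background under blue excitation. We know this from day-to-day microscope work, as opposed to a systematic measurement.

Consider the arithmetic. Ten micromolar divided by 100 picomolar is one hundred thousand. Your receptor visits the focus occasionally, while whatever came from the BINA tube is there constantly, and you can only detect a visit that rises well above that glow. The source could be the compound, an impurity or the solvent, and pipetting less stock reduces all three.

Now, fluorescence is roughly linear in concentration, but binding levels off. You can therefore shed much of the glow and keep the biology. At 1 µM, the bursts are resolved, and with a saturating full agonist the flytraps still reorient completely. Keep 10 µM for Cy3B or AF546 excited at 535 nm. Into your AF488 well, put 10 mM glutamate and 1 µM BINA.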